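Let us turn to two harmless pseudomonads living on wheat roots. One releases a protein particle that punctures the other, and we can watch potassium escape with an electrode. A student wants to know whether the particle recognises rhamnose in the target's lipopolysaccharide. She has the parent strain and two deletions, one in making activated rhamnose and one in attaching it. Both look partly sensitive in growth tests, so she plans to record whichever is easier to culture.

An efflux trace arises when particles find receptors and open holes within minutes. At a low dose, that may take very few receptors. Imagine a million lipopolysaccharide molecules per cell, with just one percent still carrying the sugar. Ten thousand targets remain.

Now consider her mutants. Without the transferase, rhamnose cannot be attached at that position. Without the supply enzyme, another route might still provide a little. She could therefore get a flat line or a nearly normal response, depending on which tube she picks. Growth cannot tell her which, since it also reflects hours of damage and recovery.

She should record both mutants and the parent, treated and untreated, at her intended dose and duration, in at least three independent runs. She zeroes at addition, subtracts drift, and divides each mutant's initial slope by the parent's. Her negative control must match its untreated trace.

We know this split from colicin N, and it need not occur in her organism. If her supply mutant responds, she should measure its remaining rhamnose before dismissing that sugar.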